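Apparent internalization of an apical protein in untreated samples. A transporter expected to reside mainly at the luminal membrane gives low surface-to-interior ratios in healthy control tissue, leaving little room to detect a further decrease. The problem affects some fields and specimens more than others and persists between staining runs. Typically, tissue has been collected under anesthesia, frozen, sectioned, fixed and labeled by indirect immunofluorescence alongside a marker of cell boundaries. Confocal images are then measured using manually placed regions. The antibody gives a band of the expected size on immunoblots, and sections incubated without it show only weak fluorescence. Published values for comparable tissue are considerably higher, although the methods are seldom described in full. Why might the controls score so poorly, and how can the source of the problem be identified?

The likeliest cause is real internalization or structural damage during collection, given the variation between specimens. Anesthesia, ischemia and delayed freezing can trigger retrieval or collapse lumens, while thawing unfixed sections lets protein spread. Freeze small pieces in chilled isopentane within a minute or so of interrupting blood flow, and fix sections immediately.

Measurement comes next, particularly for differences between fields. Oblique cuts and generous regions dilute the membrane signal, and saturation caps it. Select well-oriented lumens on the boundary marker, match anatomical zones, and use background-subtracted line profiles. If these are bile canaliculi, a dim center may just mean that a thin optical section crossed open lumen, so try measuring the transporter in 0.5 µm windows on two equally bright tight-junction peaks and dividing by nearby cytoplasm. Third is nonspecific intracellular binding, which neither a correct band nor omitting the primary excludes. Titrate the antibody and test knockout tissue or an antibody against another epitope.

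To separate these, first remeasure the best and worst specimens blind and compare their scores with collection records. Then costain for a stable apical protein. If both look diffuse, suspect preservation or geometry. A crisp marker with transporter in puncta suggests retrieval, whereas uniform haze suggests background. Confirm by freezing pieces of one organ immediately and after 5 and 15 minutes, comparing cold acetone and formaldehyde on adjacent sections.

If scores stay low, try perfusion fixation. Judge success by separation from a known internalizing treatment, since published ratios depend heavily on how regions were drawn.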